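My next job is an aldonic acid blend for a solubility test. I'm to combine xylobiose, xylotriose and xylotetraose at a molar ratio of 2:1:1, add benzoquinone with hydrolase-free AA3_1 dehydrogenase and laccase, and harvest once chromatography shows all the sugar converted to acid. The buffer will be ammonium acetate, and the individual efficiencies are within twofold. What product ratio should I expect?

Several substrates will compete, and I only have constants for each by itself. Those needn't describe relative rates in a shared pot. A dehydrogenase of this kind can favor longer xylo-oligosaccharides well beyond its constants, for reasons nobody has established. Halfway through, I might well have a disproportionate amount of the longer acids.

Could that reach my answer? A rate preference changes the product ratio only while some sugar is left unreacted, and my harvest criterion is that none remains. If xylobiose lags, I'll be waiting for it anyway. Each sugar gives one molecule of its own acid, and nothing present cuts the chains, so the mass balance decides the matter.

I expect the two-, three- and four-residue acids at 2:1:1, whatever order they form in. I'll make the batch as specified.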